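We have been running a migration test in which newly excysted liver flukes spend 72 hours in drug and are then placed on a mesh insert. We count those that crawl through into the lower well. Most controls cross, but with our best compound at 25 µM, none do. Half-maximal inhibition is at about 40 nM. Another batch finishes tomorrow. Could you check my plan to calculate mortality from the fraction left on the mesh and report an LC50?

The mesh holds back paralysed flukes as well as dead ones, so your 40 nM is an IC50 for migration. Juveniles can survive days of total immobility at hundreds of times such a value. For completed batches, report how many crossed and record survival as "not determined".

Tomorrow, do the following:

1. Collect the flukes from both sides of each mesh straight after counting, and wash them three times in 37°C phosphate-buffered saline.
2. Incubate them in the dark for 20 minutes at 37°C with fluorescein diacetate at 0.5 µg/mL and propidium iodide at 4 µg/mL.
3. Image both channels, checking that solvent controls are green and deliberately killed controls are red.
4. Tally green-only flukes as viable, red-only flukes as dead, and ambiguous ones separately. For each dose, calculate 100 × viable / examined and give the replicate counts.

Fit an LC50 only to confirmed deaths, and only if they span 50% across your doses. If the retained flukes are green, call them viable at that time. Whether they can crawl again needs a separate washout experiment.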